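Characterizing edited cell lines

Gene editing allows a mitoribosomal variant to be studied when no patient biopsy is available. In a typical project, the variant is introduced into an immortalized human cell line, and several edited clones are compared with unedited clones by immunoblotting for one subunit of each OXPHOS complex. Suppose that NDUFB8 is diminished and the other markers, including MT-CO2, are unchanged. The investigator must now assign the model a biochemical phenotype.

Assigning isolated complex I deficiency would be premature. Despite being a mitoribosome product, MT-CO2 sometimes persists when complex IV is deficient, even with severe variants. The investigator should therefore assay cytochrome c oxidase activity and probe another membrane for the nuclear-encoded subunit COX4. Activity beneath the range of unedited clones demonstrates deficiency, and a repeatable COX4 decrease demonstrates subunit loss. The complex counts as spared only when activity and multiple subunits are normal. Because this discrepancy is known from few patient fibroblast lines, each new model needs its own check.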